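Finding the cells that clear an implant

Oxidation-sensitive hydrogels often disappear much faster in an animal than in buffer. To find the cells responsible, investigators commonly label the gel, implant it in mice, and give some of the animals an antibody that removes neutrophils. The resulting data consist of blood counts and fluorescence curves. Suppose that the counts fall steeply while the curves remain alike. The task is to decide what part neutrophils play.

Their role remains unresolved, because the few neutrophils still reaching the gel may provide all the oxidant needed. Two further tests are required. First, compare time to 50% signal in gp91phox-deficient mice, whose phagocytes lack the oxidative burst, and controls of matching sex and background. Second, examine implants during recovery from irradiation and stem cell transplantation. If losing the burst stalls degradation, and breakdown in transplanted animals begins as neutrophils return, the evidence supports a key role for functional neutrophils. Neither intervention is selective enough to exclude macrophages.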